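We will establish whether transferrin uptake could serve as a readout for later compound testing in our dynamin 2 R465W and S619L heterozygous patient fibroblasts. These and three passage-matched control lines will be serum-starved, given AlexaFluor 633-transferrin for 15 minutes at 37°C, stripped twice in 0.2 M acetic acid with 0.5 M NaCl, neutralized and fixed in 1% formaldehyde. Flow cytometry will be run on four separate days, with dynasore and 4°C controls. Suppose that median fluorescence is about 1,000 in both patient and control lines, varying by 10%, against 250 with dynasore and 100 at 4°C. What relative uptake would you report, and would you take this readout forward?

I'll follow the transferrin from the medium. It binds its receptor, enters through dynamin-dependent coated pits and reaches endosomes. Whatever stays outside should come off in the acid washes, and fixation retains the rest. Could leftover surface label be hiding a difference? The 4°C signal is only a tenth of the total, including autofluorescence, so that is too small to matter. Subtracting it leaves 900 for both patients and controls, and 150 with dynasore.

Once inside, transferrin can also recycle out, and some will have done so by 15 minutes. My number therefore reflects receptor abundance, entry and exit together, and could understate a modest slowing of entry. To conceal a large defect, though, the signal would have to be essentially at plateau, or both mutants would need compensation that happened to restore the control value. Cells are generally still accumulating label at this point, and dynasore shows that strong inhibition registers. A subtle kinetic defect remains possible, but normal bulk uptake is quite believable in heterozygous cells that retain wild-type dynamin 2.

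I would report patient uptake as about 100% of control, with roughly 10% variation, and dynasore-treated uptake as about 17% after background subtraction. The assay works, but it detects no patient defect under these conditions. I would not take it forward as a readout of compound rescue, because there is no gap for a compound to close. It could still serve as a counterscreen for compounds that impair endocytosis.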